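Light-scattering screens are supposed to find additives that protect proteins from freezing. I read that a low dose can flatten the trace after thawing while saving almost nothing, since it only stops existing aggregates from growing. One has to measure what stays soluble.

Plant chromosome spreads have a similar weakness. Broken chromosomes can seem repaired in the first meiotic division, probably held together by their sisters, and then fragment in the second. Both readouts look reassuring well short of real success.

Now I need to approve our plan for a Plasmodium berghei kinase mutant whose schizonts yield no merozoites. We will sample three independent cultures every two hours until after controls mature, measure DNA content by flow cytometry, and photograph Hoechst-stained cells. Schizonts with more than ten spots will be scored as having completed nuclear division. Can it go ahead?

Our criterion can also be met before the job is done, so it could miss a late failure. The spots are my flat trace or intact-looking chromosome, while separately enclosed nuclei are my soluble protein or mended DNA. Because Plasmodium segregates chromosomes within one envelope, we could overcount nuclei and dismiss a role for this kinase in the final division. Normal DNA content wouldn't expose the mistake.

The plan needs amending, as Hoechst foci in arrested schizonts may share a nucleus. I'll add Giemsa nuclear counts at the same late time, with 100 schizonts per stain and line, binned as 2–5, 6–10 and over ten. Segmented controls should give roughly matching counts. If mutants often reach the top bin by Hoechst but rarely by Giemsa, I'll report both and image the envelope before declaring that division failed.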